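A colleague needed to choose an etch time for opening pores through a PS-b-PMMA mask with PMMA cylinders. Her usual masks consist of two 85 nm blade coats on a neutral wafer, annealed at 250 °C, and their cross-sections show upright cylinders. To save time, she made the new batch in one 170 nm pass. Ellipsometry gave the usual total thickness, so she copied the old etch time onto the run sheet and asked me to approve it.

Most people would also divide thickness by etch rate and keep the same time. That calculation assumes the PMMA still runs straight to the wafer, which equal thickness does not establish.

Her old masks may owe their orientation to the two passes. Each thin coat appears to order before the boundary heals, after which upright domains can register and fuse. One thick coat lacks that start and can remain randomly oriented through a long anneal. Extra etching cannot straighten those cylinders.

Before approving a time, I would check that the old coats added up in thickness, then anneal a lone 85 nm coat. Vertical cylinders there would support this explanation. Next, she should quench both kinds of 170 nm film below the glass transition at roughly 5, 60, 300 and 1200 seconds. Infiltrating the PMMA with metal oxide, removing the polymer and imaging cleaved edges will show whether any difference lasts.

The mechanism is inferred, so those images should decide. If only the two-pass film has continuous vertical cylinders, she should restore the second pass and keep her established etch.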